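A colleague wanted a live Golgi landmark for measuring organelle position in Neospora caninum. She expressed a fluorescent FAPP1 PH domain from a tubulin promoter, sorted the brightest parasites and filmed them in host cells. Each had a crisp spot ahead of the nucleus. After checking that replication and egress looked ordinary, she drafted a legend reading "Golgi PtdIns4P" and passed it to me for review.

The legend is premature, because her sort favoured the cells most likely to be altered by the reporter. In the related parasite Toxoplasma, plentiful FAPP1 can induce an apical clump of small vesicles loaded with dense granule proteins. It sits about where the Golgi is expected, and replication and egress carry on. That knowledge rests on one strain, so Neospora must be checked directly.

The essential missing control is a dense granule stain of parasites carrying no reporter. I recommended comparing these with FAPP1, a non-binding mutant and the lower-affinity probe GOLPH3, keeping dim cells this time. She should group cells by total fluorescence, then grade the cargo alone as dispersed, clustered or absent, covering at least 50 vacuoles per group in each of three replicates. FAPP1 itself must be recorded live, alongside an independent Golgi marker, because fixation disperses it.

If bright cells have cargo clumps that reporter-free cells lack, her landmark is induced. She should then measure positions with a weaker or dimmer probe that leaves granules undisturbed.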